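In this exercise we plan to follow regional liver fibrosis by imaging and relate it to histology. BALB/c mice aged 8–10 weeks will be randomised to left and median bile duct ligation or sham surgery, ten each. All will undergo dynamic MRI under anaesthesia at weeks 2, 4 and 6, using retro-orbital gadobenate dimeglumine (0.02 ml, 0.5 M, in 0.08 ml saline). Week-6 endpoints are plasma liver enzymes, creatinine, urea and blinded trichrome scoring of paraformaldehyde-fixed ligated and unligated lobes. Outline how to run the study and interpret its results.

The contrast dose is 10 µmol, or roughly 0.4–0.5 mmol/kg for a 20–25 g mouse. Because gadobenate is partly excreted in bile, obstructed lobes might retain it and suffer additional injury, which equal dosing of shams would not reveal. To matter, however, retained gadolinium would have to cause fibrosis appreciable beside that from six weeks of obstruction. The kidneys and unligated lobes remain available for elimination, and there are only three doses, two weeks apart, with the last too late to generate collagen. Trace retention is plausible, but meaningful added fibrosis is unlikely with normal renal function. Creatinine and urea provide a check on that condition.

A second consideration is what enhancement represents. It depends on perfusion, extracellular space, hepatocyte uptake and biliary excretion, so obstruction can alter the curves before much collagen forms. This limits how the signal is named, but lobe-matched histology is the appropriate way to establish how well it tracks fibrosis.

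The study can proceed as planned. Each session should use consistent anaesthesia, warming and respiratory gating, with precontrast images followed by identically timed injection and acquisition. Alternating eyes limits local injury, and a vascular enhancement curve confirms delivery. Ligated lobes, unligated lobes and the corresponding sham lobes should be outlined separately. At week 6, plasma should be collected and the same lobes fixed and sectioned in planes matching the images, with lobes analysed as paired observations within each mouse.

The expected result is altered enhancement, delayed washout and portal fibrosis in ligated lobes, with little fibrosis and some compensatory growth in unligated lobes. Liver enzymes may be moderately raised, while creatinine and urea should remain near sham values. That pattern can be attributed to regional obstruction. Agreement between week-6 imaging and trichrome scores would support MRI as a marker of regional fibrosis, with earlier scans describing the evolving cholestatic injury.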